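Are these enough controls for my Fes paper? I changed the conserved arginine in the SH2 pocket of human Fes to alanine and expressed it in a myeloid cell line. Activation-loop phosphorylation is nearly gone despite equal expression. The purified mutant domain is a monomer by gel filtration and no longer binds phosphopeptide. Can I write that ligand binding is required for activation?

Not yet. The Fes SH2 domain also activates the kinase by touching it, and losing that arginine can disturb the touching surface without unfolding anything. Your column would miss this, and your blot would look the same either way.

Ask your NMR facility for ¹H-¹⁵N HSQC spectra of ¹⁵N-labelled wild-type and alanine domains, both without peptide, at matching pH, salt, temperature and concentration. You will need backbone assignments, which may mean a ¹³C/¹⁵N sample. Compute Δδ = √[ΔδH² + (0.14 × ΔδN)²] per residue. Pick out missing peaks and shifts roughly two standard deviations above background, then see whether they fall on the SH2–kinase interface in the active structure. Don't stop at a nicely dispersed spectrum, since that only shows folding.

If only pocket residues change, your claim is much stronger. If interface residues change too, write that activity needs an intact pocket, which appears coupled to the interface. You could then try stimulating purified wild-type Fes with ligand.

The precedent is just one substitution, so alanine may be fine, and shifts alone would not prove that the contact is weaker.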